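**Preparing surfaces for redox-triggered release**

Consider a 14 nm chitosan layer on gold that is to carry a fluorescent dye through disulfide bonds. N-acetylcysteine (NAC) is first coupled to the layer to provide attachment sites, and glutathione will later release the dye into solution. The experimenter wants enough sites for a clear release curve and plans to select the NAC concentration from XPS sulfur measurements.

Useful attachment sites are free thiols on an intact coating, and total sulfur is a poor guide to them. NAC at 12–20 mg/mL multiplies the sulfur signal, but around half belongs to sulfur bonded to gold, most likely because part of the chitosan is lost. Even 8 mg/mL thins the layer, with no warning in the sulfur spectrum.

The standard preparation uses 4 mg/mL NAC for 1 h at 37 °C in 0.1 M MES (pH 6.5) containing 0.2 M EDC and 0.05 M sulfo-NHS. One reference film receives only buffer. Another receives the coupling reagents without NAC, to reveal their contribution of roughly 3 nm, which may obscure a loss.

Films are qualified before any dye is added. An acceptable film is at least as thick as the buffer reference by ellipsometry, lacks a 162 eV peak, and shows only the faint gold signal typical of low NAC. Attach the dye to the qualified preparation with the largest free-thiol peak at 164–165 eV.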